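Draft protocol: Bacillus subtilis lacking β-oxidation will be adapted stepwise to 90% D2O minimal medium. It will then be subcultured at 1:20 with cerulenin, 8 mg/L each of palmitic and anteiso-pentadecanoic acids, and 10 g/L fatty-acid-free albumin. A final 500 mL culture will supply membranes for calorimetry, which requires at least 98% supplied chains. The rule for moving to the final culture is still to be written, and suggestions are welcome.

Comments: Albumin often brings stray lipids with it, but the fatty-acid-free grade takes care of that.

The missing rule has to establish when one population of molecules has displaced another whose source is only chemically restrained. It is tempting to calculate this from the transfer ratio. However, that tracks the starting stock alone, and any production that survives the restraint goes uncounted.

Here the calculation would promise 99.75% supplied chains after two passages, and you might record the melting behavior of a mixed membrane as that of a defined one. Expect clearance and adaptation to need about five to eight passages. Residual synthesis under cerulenin is a plausible but unproven reason, and the range is too thinly supported to serve as a stopping rule. I would write in a measured endpoint:

1. Titrate each cerulenin batch from around 50 µg/mL, choosing a dose that prevents growth unless fatty acids are supplied. Add it fresh just before inoculation.
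2. Provide for eight passages, each grown to an OD600 of 0.8–1.0.
3. Beside each, inoculate medium containing cerulenin but no fatty acids. Growth means that the block has failed, while its absence still leaves room for low-level synthesis.
4. Analyze fatty acid methyl esters by GC/MS at every passage, tracking iso-branched chains, anteiso-17:0 and partly deuterated forms of the two supplied acids. Recheck the inhibitor if they stop falling.
5. Scale up once native chains total less than 2%, and verify that figure in the final harvest.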